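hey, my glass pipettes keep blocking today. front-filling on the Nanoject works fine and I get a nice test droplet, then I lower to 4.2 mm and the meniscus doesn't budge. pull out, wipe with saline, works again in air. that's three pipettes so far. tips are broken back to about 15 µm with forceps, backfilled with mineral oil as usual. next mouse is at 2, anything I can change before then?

Most likely tissue or blood is plugging the tip on the way down, since wiping clears it. Before 2, make a few pipettes at 25 to 30 µm, beveled if you can, or broken at an angle. Nick the dura, rinse away blood, and keep the surface wet with saline.

Test a droplet just before entry, lower slowly, go 50 to 100 µm past the target, then come back up to leave a pocket. Inject at the slow setting. If nothing moves, raise another 50 µm and try once more, but don't stack up pulses, as they can release all at once.

If a wider tip also stalls, check for air in the oil or a loose collet or worn O-ring, which can absorb the stroke against tissue resistance. Refill and reseat, and keep a spare pipette ready.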